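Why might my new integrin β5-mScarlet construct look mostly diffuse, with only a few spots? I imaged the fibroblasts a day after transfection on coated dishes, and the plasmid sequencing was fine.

My best bet is overexpression. β5 has to pair with endogenous αV to leave the ER, so excess protein stays inside and drowns out the adhesions. Look at your dimmest cells first, focusing on the glass or using TIRF.

- If the signal is lacy and outlines the nucleus, it is probably stuck in the ER. Use a quarter of the plasmid, topped up with empty vector, or co-express αV.
- If the membrane is evenly lit, the coating may be wrong. αVβ5 can cluster poorly on fibronectin or Matrigel, so try vitronectin at 5 to 10 µg/ml for an hour at 37°C.
- If patches are present but small, you may be early. Image at 48 to 72 hours, allowing time for maturation and clustering. Large networks can take over a week on vitronectin, so if you want those, try thin fibrillar collagen I alongside it. That gives networks in one to three days in serum-grown C2C12 myoblasts, though fibroblasts may differ.
- If the signal fills the nucleus too, suspect free mScarlet and check its size by blot. Bright, moving spots are probably vesicles or lysosomes, where mScarlet stays fluorescent.

Next time, compare two DNA doses on vitronectin and your current coating, and stain untransfected cells for β5 (or αV in mouse cells, where good β5 antibodies are scarce) to see what pattern to expect. Paxillin will mark the focal adhesions, though β5 also forms paxillin-negative patches.

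If endogenous β5 clusters but yours still doesn't, try a longer flexible linker before a C-terminal tag, or a stable line sorted for low expression.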